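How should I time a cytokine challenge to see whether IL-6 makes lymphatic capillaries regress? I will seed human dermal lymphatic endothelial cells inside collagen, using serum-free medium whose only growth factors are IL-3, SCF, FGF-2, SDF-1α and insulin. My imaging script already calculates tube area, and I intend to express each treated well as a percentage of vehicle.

Build real tubes before testing their loss. Your medium gives these cells mainly cords that appear to collapse unprovoked, even in vehicle wells. Right after gelation, add forskolin, SB239063 and tubacin, each at 10 µM, plus 100 µM IBMX. Connected lumens should emerge over 48–72 hours, with neither VEGF-C nor phorbol ester required. Introduce IL-6 with fresh factors and drugs at 48 hours, then fix a day later. Evidence is limited, so confirm hollow controls by confocal microscopy. Because the drugs can hide responses, also compare IL-6 with vehicle after withdrawing them at 48 hours.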